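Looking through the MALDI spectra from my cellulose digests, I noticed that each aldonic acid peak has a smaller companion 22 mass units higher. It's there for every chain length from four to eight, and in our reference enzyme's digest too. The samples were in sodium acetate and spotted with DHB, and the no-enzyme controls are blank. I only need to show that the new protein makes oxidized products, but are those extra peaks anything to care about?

They're nothing to worry about, and they actually help your case. The companions are almost certainly the sodium salts of your aldonic acids. The main peak is the acid carrying one sodium ion, and swapping its carboxyl proton for a second sodium adds 22 mass units. That is just what you'd expect from samples in sodium acetate.

Neutral sugars do this much less readily, so the pair is a standard signature of C1 oxidation. It's useful because the main peak alone, 16 above the sodiated native oligosaccharide, could also be a potassium adduct of the native sugar or a hydrated C4-oxidized product. For chain length six, for example, you should find the native sugar at m/z 1013.3, the acid at 1029.3 and its sodium salt at 1051.3, sometimes with a little lactone at 1011.3.

With the same series in your reference digest and blank no-enzyme controls, you have what you need to show that the new protein makes oxidized products. For the figure, show the full ladder alongside the control, enlarge one cluster, and label the companion as the sodium adduct of the aldonic acid sodium salt. Just avoid reading the relative peak heights as amounts, since they shift with the salt content of each spot.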